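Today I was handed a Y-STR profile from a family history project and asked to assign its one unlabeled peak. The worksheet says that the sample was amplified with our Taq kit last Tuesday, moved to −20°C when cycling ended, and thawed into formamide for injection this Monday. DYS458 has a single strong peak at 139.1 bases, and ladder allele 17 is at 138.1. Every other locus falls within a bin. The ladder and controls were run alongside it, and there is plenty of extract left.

Measuring the peak against the ladder from the same run is what decides this call. The difference is 139.1 − 138.1 = 1.0 base, outside our half-base window, so the candidate is 17.1.

An extra base in six-day-old product does make me think about storage. When finished reactions stand unquenched on the bench or in the refrigerator, Taq can follow its normal A with a second untemplated base, until the longer fragment is all that remains. That requires a working enzyme during the wait. This tube went directly into the freezer and came out into formamide, so it had no such opportunity. I have no reason to set up a storage comparison or alter the PCR, and I will treat this as an ordinary off-ladder allele.

1. I will check that the internal size standard peaks are sharp and correctly assigned in both sample and ladder, because my subtraction relies on them.
2. I will verify that the positive control gives its known type and that the negative is blank.
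3. I will inspect the raw trace to make sure that the peak is on scale, has a normal shape, and is not pull-up from another dye. Its stutter should lie one repeat, or four bases, below it.
4. I will compare the sample's other alleles with their ladder positions. Offsets near zero will exclude a general migration shift.
5. I will reinject with a ladder, and confirm by a second amplification from the extract, as we do for any rare allele. I expect the same offset each time.
6. If it reproduces, I will report DYS458 as 17.1, meaning one base longer than allele 17, and record the sample and ladder sizes with the call.

I will also look up whether the variant has been reported before. Sequencing is only needed if the project wants to know where the extra base lies.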